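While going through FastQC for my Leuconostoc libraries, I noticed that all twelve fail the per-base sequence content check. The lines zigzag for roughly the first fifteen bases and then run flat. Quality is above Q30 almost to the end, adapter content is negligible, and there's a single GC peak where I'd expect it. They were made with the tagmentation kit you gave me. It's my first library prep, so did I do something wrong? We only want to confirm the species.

You did nothing wrong. That zigzag is normal for tagmentation libraries, because the transposase prefers certain sequences, so reads tend to start with similar bases. FastQC expects even composition and fails almost every library made this way. Those bases are real sequence and don't need trimming.

To confirm the species:

1. Run fastp with default settings to remove the few adapters and poor reads.
2. Assemble each isolate with Shovill or SPAdes in isolate mode. Around 30x coverage is enough, or roughly 60 Mb of reads each.
3. Check the assemblies with QUAST, expecting about 1.6 to 2.3 Mb and 36 to 44% GC. A much larger total suggests a mixed culture, which CheckM2 can help confirm.
4. Compare each with Leuconostoc type strain genomes using FastANI or skani. Average nucleotide identity above 95 to 96% across most of the genome confirms the species.

If you'd rather use a browser for the last step, or a result is borderline, upload the assemblies to the free TYGS server, where the species cutoff is 70% digital DNA-DNA hybridisation. Stick to type strains because some public genomes are mislabelled, and don't rely on 16S, which barely separates close Leuconostoc species.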